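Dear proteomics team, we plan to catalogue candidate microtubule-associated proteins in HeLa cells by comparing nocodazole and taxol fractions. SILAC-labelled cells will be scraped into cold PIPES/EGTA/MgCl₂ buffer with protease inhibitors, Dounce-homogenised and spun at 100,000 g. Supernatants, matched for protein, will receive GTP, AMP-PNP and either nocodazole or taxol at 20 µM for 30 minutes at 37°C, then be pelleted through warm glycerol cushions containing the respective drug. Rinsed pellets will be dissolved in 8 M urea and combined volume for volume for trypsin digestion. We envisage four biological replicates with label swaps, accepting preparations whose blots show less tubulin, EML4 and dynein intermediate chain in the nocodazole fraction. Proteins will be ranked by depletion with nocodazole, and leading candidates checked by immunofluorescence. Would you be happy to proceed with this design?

Let's follow the tubulin through the preparation. Scraping into cold buffer depolymerises most HeLa microtubules, which would be worrying if we wanted to capture the cell's existing polymer. Here it helps, because tubulin and its released partners stay soluble during the 100,000 g spin, and we add the drugs afterwards. We may lose proteins attached to cold-stable structures, but that limits coverage without undermining the candidates we find.

Next we need a real difference in polymer. Extracts can be dilute, but taxol greatly lowers the tubulin concentration needed for assembly, and GTP, magnesium, EGTA and warmth all favour it. Nocodazole at 20 µM should suppress assembly in the other arm. Warm cushions containing the respective drugs preserve that contrast during pelleting, and the tubulin, EML4 and dynein blots would reveal a failure of assembly or partner binding.

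What else could sediment? Warming cytosol produces some aggregates, and AMP-PNP may stabilise unrelated ATPase complexes as well as holding kinesins on microtubules. Both arms receive the same warming and nucleotides, however, so this background should have ratios near one. Some proteins will ride along on true binders or stick to the acidic lattice, but we are only claiming candidates, and immunofluorescence provides a check in cells.

Then we come to mixing. The taxol pellet should contain more protein, so equalising pellet protein would shrink real differences and distort the background. Matching the supernatants and combining pellets volume for volume preserves recovery per unit of input. The strongest binders may have barely measurable nocodazole signals, making their exact order uncertain, but they still belong near the top. Label swaps help expose unlabelled contaminants that mimic them.

I would be happy for us to proceed as planned. I am fairly confident that the risk of a misleading catalogue is low, because the comparison isolates polymer-dependent sedimentation and the acceptance blots test the step most likely to fail.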